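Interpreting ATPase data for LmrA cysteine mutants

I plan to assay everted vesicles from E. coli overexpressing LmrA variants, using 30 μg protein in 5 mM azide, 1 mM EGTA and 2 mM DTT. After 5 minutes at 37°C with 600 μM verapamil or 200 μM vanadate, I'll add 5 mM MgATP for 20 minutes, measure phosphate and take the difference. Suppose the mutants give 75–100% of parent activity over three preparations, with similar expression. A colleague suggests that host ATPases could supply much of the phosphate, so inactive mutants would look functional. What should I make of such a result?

Your colleague is right that E. coli membranes hydrolyse plenty of ATP, but what matters is how much survives your subtraction. The main contributor, F1Fo, is largely inhibited by azide, and its remaining activity is essentially vanadate-insensitive, so it cancels along with spontaneous hydrolysis and contaminating phosphate. EGTA also suppresses calcium-dependent activity.

Host P-type ATPases and ABC transporters can be vanadate-sensitive, so some background will remain. However, for a dead mutant to read 75% of parent, they would have to supply three quarters of the parent's vanadate-sensitive signal. That is unlikely for enzymes at native abundance, many lacking their transport substrates, alongside overexpressed, verapamil-stimulated LmrA. Even with a background of 20%, a reading of 75% would correct only to about 69%. Empty-vector vesicles would put a number on that correction if you need it.

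Given similar expression, I would take the result as showing that the mutants retain most or all of the parent's ATPase activity, and that the substitutions are well tolerated for hydrolysis. Describe it as vanadate-sensitive activity in the presence of verapamil, since this comparison does not separately measure drug stimulation or transport.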